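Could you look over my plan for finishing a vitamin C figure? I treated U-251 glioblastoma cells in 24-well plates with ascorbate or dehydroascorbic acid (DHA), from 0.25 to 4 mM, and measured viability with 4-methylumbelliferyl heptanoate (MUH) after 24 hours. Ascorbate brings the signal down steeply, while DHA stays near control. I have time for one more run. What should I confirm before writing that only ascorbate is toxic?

Spend that run on the flat DHA curve. MUH measures total esterase activity, which follows cell number only while activity per cell holds steady. DHA-treated wells can read almost normal with as little as half the control's cell protein, even when MUH reports ascorbate correctly.

Set up separate 24-hour and 48-hour plates, keeping controls in the linear range, and stain the same wells with sulforhodamine B (SRB).

1. Straight after reading MUH, wash twice with cold PBS and fix in 10% trichloroacetic acid for 30 minutes at 4 °C.
2. Rinse four times with water, dry, and stain for 10–30 minutes with 0.4% SRB in 1% acetic acid.
3. Rinse with 1% acetic acid, dry, dissolve in 10 mM Tris base, and read absorbance at 520 nm minus 620 nm.
4. Count cells in parallel wells.

Report both assays at every dose as blank-corrected percentages of control. If SRB and counts fall while MUH holds, write that DHA is active but weaker than ascorbate. A claim of killing also needs a dead-cell stain.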